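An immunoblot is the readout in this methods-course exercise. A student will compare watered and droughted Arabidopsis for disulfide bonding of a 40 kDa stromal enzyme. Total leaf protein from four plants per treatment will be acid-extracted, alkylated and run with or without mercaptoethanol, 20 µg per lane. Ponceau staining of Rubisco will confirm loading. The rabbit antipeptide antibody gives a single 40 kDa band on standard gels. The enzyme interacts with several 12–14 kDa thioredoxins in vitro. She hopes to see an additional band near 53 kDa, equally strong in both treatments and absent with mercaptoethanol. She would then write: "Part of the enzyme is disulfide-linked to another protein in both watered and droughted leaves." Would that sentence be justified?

The sentence requires that the 53 kDa band contain the enzyme and that its extra mass be attached through a disulfide.

Acid extraction suppresses thiol exchange and alkylation blocks free cysteines, so linkage during handling is reasonably covered. The alkylating agent adds mass, but that mass would remain after mercaptoethanol and cannot explain a band that disappears. An internal disulfide usually makes a protein run slightly faster, so it is a poor explanation for an apparent gain of 13 kDa. That gain fits a thioredoxin, although the sentence sensibly names no partner.

The identity of the band remains. Rubisco serves as the loading control, but its large subunit also runs near 53 kDa and contributes several micrograms to each lane. Even weak antibody binding to so much protein could give a band, and with Rubisco loading matched, it would be equally strong in both treatments.

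The single band on standard gels argues against such binding, but only for reduced samples. Omitting mercaptoethanol leaves disulfides in every protein, potentially changing both its migration and the surfaces it presents to the antibody. Specificity has not been established in that condition. Disappearance on reduction therefore favours a true conjugate, but could also reflect binding to an unreduced form of Rubisco or another protein. The thioredoxin interactions in vitro make a conjugate plausible without identifying this band.

The sentence would therefore not yet be justified. She should report a reduction-sensitive immunoreactive band near 53 kDa, and run identically prepared, unreduced extract from a knockout or strong knockdown of the enzyme beside the wild type. If the band is lost along with the 40 kDa signal while Rubisco remains comparable, she can write her sentence.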